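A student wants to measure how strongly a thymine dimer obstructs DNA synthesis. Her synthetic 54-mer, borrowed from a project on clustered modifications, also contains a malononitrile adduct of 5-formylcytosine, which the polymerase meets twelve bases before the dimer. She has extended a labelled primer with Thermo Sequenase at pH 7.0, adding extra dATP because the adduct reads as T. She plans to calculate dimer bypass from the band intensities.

Every strand reaching the dimer must first cross the adduct, where A and G compete for insertion. Strands receiving A tend to pause, so extra dATP depletes the signal she needs.

Each insertion rate is proportional to efficiency multiplied by concentration. If A is inserted r times as efficiently as G, its share is

f = r[dATP]/(r[dATP] + [dGTP]).

Taking r as about 1.7 gives roughly 85% with fourfold excess dATP, 60% with equal concentrations and 30% with fourfold excess dGTP. This value is borrowed from the related KlenTaq, and f estimates insertion only, so it cannot correct her bands for stalling.

She should therefore reverse her bias, using 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP for two hours at 60 °C. Bypass is then the signal beyond the dimer divided by all signal reaching it, excluding residual stops around the adduct.

The mix is untested on her template, and low dATP may itself reduce dimer bypass. She should run dimer-only and adduct-only controls in it and report the concentrations with her result.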